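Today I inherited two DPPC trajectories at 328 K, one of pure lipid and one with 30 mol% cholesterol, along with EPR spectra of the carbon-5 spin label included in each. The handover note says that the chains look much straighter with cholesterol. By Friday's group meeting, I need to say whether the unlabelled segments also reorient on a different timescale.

I'm tempted to argue that a narrower cone means quicker relaxation, but that assumes diffusion stays constant. Nor can I borrow the probe's likely doubling in time. My starting guess is more host order and about the same time.

I'll cross the two C–H vectors at sn-2 carbon 5, normalise, and compute the P2 autocorrelation in each run. Fitting two exponentials plus a free plateau gives me S² from the plateau and time from the amplitude-weighted decay constants. The probe's N–C pair gets identical treatment. Since other groups' findings are mixed, I'll check against NMR relaxation.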